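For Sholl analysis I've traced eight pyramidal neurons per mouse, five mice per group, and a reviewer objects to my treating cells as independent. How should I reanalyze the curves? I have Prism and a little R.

Make the mouse your experimental unit, which you can do in Prism.

1. Average each mouse's eight neurons at each radius, entering zeros beyond a cell's last intersection.
2. Use a Grouped table with radii as rows and five subcolumns per group.
3. Run a two-way ANOVA with radius as the repeated measure and the Geisser-Greenhouse correction.
4. Report the group effect and its interaction with radius, using Sidak correction for any comparisons at individual radii.
5. Plot each mouse's area under the curve as a summary.

If the reviewer wants cells retained, use lmerTest in R on per-cell areas: lmer(auc ~ group + (1|mouse), data = d). With your balanced design, this usually matches a t test on mouse means. Expect larger p values, and report confidence intervals.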